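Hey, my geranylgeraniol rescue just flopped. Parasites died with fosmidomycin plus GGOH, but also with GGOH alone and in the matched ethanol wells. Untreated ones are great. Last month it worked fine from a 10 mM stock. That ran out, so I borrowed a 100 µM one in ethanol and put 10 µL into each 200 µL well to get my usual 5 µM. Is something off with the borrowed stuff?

The borrowed GGOH may be perfectly good, because the ethanol is what killed your parasites. Adding 10 µL to a 200 µL well gives about 5% ethanol, whereas your 10 mM stock gave only 0.05%. The dead ethanol controls and healthy untreated wells confirm it, so this run says nothing about rescue.

Aim for 0.1% ethanol or less, which takes a stock of at least 5 mM. Diluting the borrowed one in medium first won't help, as the same dose still carries the same ethanol. You have two good options:

- The best is to make a fresh 10 mM stock, about 2.9 mg/mL in ethanol. Ask the lender whether they have the neat compound or a concentrated parent stock.
- If you can't wait, dry 100 µL of the borrowed stock in a glass vial under gentle nitrogen, without heat. Immediately take it up in 2 µL ethanol, then add 2 mL warm complete medium and mix well. That gives a nominal 5 µM in 0.1% ethanol, but recovery may be incomplete, so treat it as a pilot.

With a 10 mM stock, avoid pipetting 0.1 µL per well by adding 2 µL to 198 µL warm complete medium just before use. Adding 10 µL of this to 190 µL of culture gives your usual 5 µM and 0.05% ethanol. Use medium containing serum or Albumax, which helps keep GGOH dispersed.

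Restart from healthy parasites at the same stage and fosmidomycin dose as last month, with untreated, ethanol, GGOH, fosmidomycin and combination wells. Match the ethanol across all treated wells. The ethanol and GGOH controls should now grow like the untreated ones. If they do but rescue fails, suspect lost or oxidized GGOH and replace it, using 200 µM IPP as a positive rescue control if you have some.

Store the new stock in small, tightly capped aliquots at -20 °C or colder, away from light.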